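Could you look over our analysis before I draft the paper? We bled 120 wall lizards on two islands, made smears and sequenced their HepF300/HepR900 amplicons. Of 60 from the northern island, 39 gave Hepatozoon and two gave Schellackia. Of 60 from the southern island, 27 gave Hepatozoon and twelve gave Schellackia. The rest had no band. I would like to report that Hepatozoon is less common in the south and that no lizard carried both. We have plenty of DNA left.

Both conclusions depend on fourteen lizards whose Hepatozoon status you do not yet know. In co-infected blood, Schellackia can take over this PCR and leave a tidy trace, even though Hepatozoon is the intended target. Here is my plan.

1. Rescore those fourteen as positive for Schellackia and unresolved for Hepatozoon.

2. Calculate detected prevalence with the unresolved lizards counted first as negative and then as positive. The north spans 39/60 to 41/60 (65–68%), and the south spans 27/60 to 39/60 (45–65%). Your difference could vanish.

3. Put all fourteen extracts through hemogregarine-specific HEMO PCR or melt-curve qPCR, sequencing any second melt product.

4. Search their smears. Gamonts confirm a hemogregarine, but only a negative molecular retest justifies "not detected."

5. Tabulate each parasite against each method, accept every verified positive and compare the islands again. If affordable, extend qPCR to all 120 to catch light infections.

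6. Before making claims about co-infection, run known template mixtures. Support for the masking effect is thin, and its strength in your assay is unknown.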